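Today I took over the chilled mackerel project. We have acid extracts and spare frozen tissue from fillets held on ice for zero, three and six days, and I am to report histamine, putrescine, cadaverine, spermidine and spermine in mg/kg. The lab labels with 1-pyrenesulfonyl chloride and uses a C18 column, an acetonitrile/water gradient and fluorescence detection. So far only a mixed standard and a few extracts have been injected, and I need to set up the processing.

My first task is to find out which peaks belong to histamine. The four linear amines should give one each, but histamine can give three even when fully labelled, so five amines may mean seven peaks. Picking the five largest could lose histamine signal and misassign the rest. The published support is narrow, and I will confirm the count here.

1. I will label at about pH 9.6 and 60 °C for 15 minutes with a few hundredfold excess of reagent, then quench with proline. The pH must stay below 10 or the signal drops.

2. I will excite at 350 nm and detect near 486 nm. Histamine does give excimer emission, though its total is severalfold weaker than putrescine's. Ultraviolet detection could miss one of its peaks.

3. Most importantly, I will run every amine by itself against a reagent blank and read the whole gradient. I expect two histamine peaks several minutes ahead of putrescine and one just behind cadaverine. Each candidate must increase with concentration and show excimer emission. If the mass spectrometer is free, m/z 640 will indicate two labels, while 376 would mean one is missing.

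4. I will tune the gradient until cadaverine and the late histamine peak have a resolution of at least 1.5. Otherwise, fillets rich in histamine will appear to have extra cadaverine.

5. I will add all confirmed histamine areas in every standard and extract, so that changing shares cannot skew the answer. Repeatability may still be a little poorer than for the other amines.

6. I will compare calibration slopes in spiked mackerel and pure solution. Fish matrix can make results severalfold low, by different amounts for each amine, and I cannot rely on 1,7-diaminoheptane to correct that. If the slopes differ, I will add standards to tissue before extraction, divide intercept by slope and express the result per kilogram.

7. I will measure recovery with independent spikes and report it, since histamine can still read low after calibration in matrix.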